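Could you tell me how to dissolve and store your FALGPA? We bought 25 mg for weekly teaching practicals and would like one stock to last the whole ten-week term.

Make one batch in assay buffer and freeze it as ten weekly portions at −20 °C, protected from light. That should cover the term, whereas I wouldn't rely on one bottle in the fridge. At a molecular weight of about 477, your 25 mg makes roughly 52 ml of 1 mM solution, but check the lot's peptide content and adjust the volume accordingly.

- Prepare 50 mM Tricine, 400 mM NaCl and 10 mM calcium chloride at pH 7.5, the usual buffer for bacterial collagenase. Avoid phosphate, which precipitates calcium, and EDTA, which inhibits the enzyme.
- Let the vial reach room temperature before opening, then rinse the contents into about 45 ml of buffer.
- Cover with foil and stir for 30 to 60 minutes or until clear, as it dissolves slowly. Recheck the pH and make up to volume.
- Freeze ten 5 ml portions, keeping the remainder for a trial run. Do this before handling collagenase, since a trace will digest the stock.
- Thaw one portion per class, bring it to room temperature and mix well, checking that everything has redissolved.

If you need a more concentrated stock for varying the substrate concentration, dissolve the 25 mg in 2.1 ml of dry DMSO to give about 25 mM. Freeze it in 200 µl portions and dilute on the day, keeping DMSO equal across assays.

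Check your class numbers first, because 5 ml a week supplies only five 1 ml cuvettes or about 25 wells at 200 µl. For a larger group, use microcuvettes or a plate that transmits at 345 nm. Halving the concentration also works, although it roughly halves both the rate and the total signal.

Before each practical, run one assay with a fresh enzyme aliquot and follow the fall in absorbance at 345 nm. If the starting absorbance matches week one but the rate has dropped, suspect the enzyme first.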